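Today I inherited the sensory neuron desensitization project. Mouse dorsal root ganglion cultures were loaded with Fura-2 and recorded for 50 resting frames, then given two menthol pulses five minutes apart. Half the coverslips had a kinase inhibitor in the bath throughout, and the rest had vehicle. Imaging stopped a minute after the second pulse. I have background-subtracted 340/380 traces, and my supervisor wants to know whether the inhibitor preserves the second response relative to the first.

I should remove drift from each recording, using only its opening baseline, before comparing any peaks. Taking 340/380 doesn't guarantee a steady resting level, because the channels can fade at different speeds. With one fixed baseline, a downward slide would cut most into the small second response and pass for desensitization. An upward slide could look like protection.

I'll average over the cell-covered field and fit D(t) = a·exp(−bt) to those first 50 frames, permitting growth or decay. Could the last frames steady the fit? No, calcium may well still be raised a minute after menthol, so I'd be removing part of the response.

Each neuron then gets Rc(t) = R(t)·D(0)/D(t), with D extrapolated throughout. After that, I'll subtract its resting mean, dropping points beyond two standard deviations, and divide the second peak by the first.

Spontaneous activity would spoil the baseline fit, so I must look for it. Menthol-insensitive neurons give me a handy check, as they should end up flat. I'll also see whether any inhibitor effect survives moving b across its uncertainty range.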